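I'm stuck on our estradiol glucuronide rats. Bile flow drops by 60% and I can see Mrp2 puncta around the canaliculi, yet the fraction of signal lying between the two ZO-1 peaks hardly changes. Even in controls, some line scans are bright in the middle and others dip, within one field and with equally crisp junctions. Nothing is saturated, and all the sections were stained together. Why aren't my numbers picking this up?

Most likely, the fraction between the peaks is too insensitive. A thin optical section can cross Mrp2-rich microvilli or open lumen, both with crisp junctions, so a dim center need not mean transporter loss. That probably explains your mixed control shapes, which you can check with short z-stacks. Nearby vesicles also blur into your window, and if treatment widens the canaliculi, it captures more signal. Compare ZO-1 spacing between groups and use canaliculi of similar width.

Reanalyze your images with the center left out. Use lines 8 µm long and 0.3 µm wide, selected on ZO-1 alone for a deep valley and peak heights within 15%, which places both junctions in the focal plane. Subtract background and sum Mrp2 over both sides in three zones: 0.5 µm centered on each ZO-1 peak (M), the next 0.5 µm outward (N), and a 1 µm window deeper in the cytoplasm (F). M/(N + F) should fall with internalization. Fix those limits before unblinding and report one value per rat.

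This ratio is less certain for Mrp2 than for Bsep, so cross-check it against whole-profile variance. If it stays flat, count pericanalicular puncta per length of canaliculus in short z-stacks. Don't expect a 60% shift to match the bile flow, since Bsep retrieval, transport inhibition and leakier junctions also contribute to this cholestasis.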